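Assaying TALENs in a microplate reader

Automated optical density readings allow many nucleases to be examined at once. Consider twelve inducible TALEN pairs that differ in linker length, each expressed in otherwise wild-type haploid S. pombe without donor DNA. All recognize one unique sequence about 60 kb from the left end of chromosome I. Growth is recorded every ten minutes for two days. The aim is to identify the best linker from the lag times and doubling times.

Growth reports cutting only where a break stops cells from multiplying. If the chromosome tip is dispensable, the cell can discard it and degrade inward for many kilobases to a repeat. Recombination with a similarly oriented copy at another end restores a telomere and leaves no target to recut. Checkpoint arrest may be so slight that an excellent TALEN gives an ordinary curve.

Begin with the genome map. If no essential gene lies distal to the site, search inward to the first essential gene for repeats shared with chromosome ends. Rescue is plausible on this arm, but direct evidence comes from one site on chromosome II. Test it by qPCR across the target in the first hours of induction, normalized to an uncut locus, using active and inactive pairs.

If cutting is efficient while growth continues, put the recognition sequence at an internal locus such as lys1, between essential genes and away from flanking direct repeats. Confirm that cutting now inhibits growth, then compare induced with uninduced wells, normalized to a strain lacking the site.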